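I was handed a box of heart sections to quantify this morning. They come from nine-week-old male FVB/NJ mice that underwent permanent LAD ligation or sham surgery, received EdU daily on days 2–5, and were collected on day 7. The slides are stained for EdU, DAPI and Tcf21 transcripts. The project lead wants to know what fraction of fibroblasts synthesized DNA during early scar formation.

Do these injection dates suit the question? They would worry me for cardiomyocytes, whose DNA synthesis in this model peaks around days 12–15, so that early dosing understates the peak roughly tenfold or more. But I am counting fibroblasts, and interstitial proliferation is strongest in the first week. The EdU was present when these cells were replicating, so I will use the slides as they are. For each mouse and zone, I will calculate 100 × EdU-positive fibroblasts / all fibroblasts, then compare ligated animals with shams.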